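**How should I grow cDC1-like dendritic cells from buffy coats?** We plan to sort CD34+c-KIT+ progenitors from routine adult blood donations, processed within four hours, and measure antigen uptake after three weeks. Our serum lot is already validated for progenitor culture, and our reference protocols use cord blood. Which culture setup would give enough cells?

**Best answer:** Most people would fret about the serum, but yours is validated. I'd look instead at the change of starting material. Cells sorted by the same markers from different sources needn't have the same growth requirements, so a borrowed recipe may leave them unsupported.

Routine donors aren't mobilized. Their progenitors can fail to expand in cytokines alone and grow poorly on mouse OP9 stroma, so the cord recipe could leave you short and blaming the donors.

Skip pre-expansion. Seed each round-bottom well of a 96-well plate with 2,250 human bone marrow mesenchymal stromal cells (MSCs, irradiated at 16 Gy) and 750 OP9-hDLL1 (30 Gy). Next day, add 1,000 progenitors with FLT3L, SCF, TPO, GM-CSF, IL-7 and M-CSF. The MSCs probably sustain growth. This can give about 100-fold expansion, roughly ten times the live yield on OP9/OP9-hDLL1, with a larger cDC1-like share. Labs' results are mixed, so first split one donor between both feeder mixes and count cDC1-like cells at days 14 and 21.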